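Anyone staining fetal mouse ovaries might assume that more spots of the bridge protein TEX14 mean more bridges between germ cells. But bridges acquire TEX14 gradually, so many young ones are missed, and connectivity seems to rise with age. Whenever groups differ in the form of a target, visibility can impersonate abundance.

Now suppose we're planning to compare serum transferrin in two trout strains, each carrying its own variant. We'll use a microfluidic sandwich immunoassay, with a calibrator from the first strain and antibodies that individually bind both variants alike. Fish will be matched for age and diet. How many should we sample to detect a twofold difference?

Before calculating power, notice that each group presents a different form to one detector. Unequal recognition would shift every member of a group together. If the second variant behaves like those young bridges, its strain will look deficient, and more fish will only make us surer of the mistake.

We don't know that this happens in trout. But a sandwich ELISA can err about fourfold between variants with matching affinities, possibly because capture disturbs the detection site, and dilutions still look linear. That exceeds the effect we're seeking.

The microscopist needs another marker, whereas we need another standard. So first purify both transferrins, quantify them independently, and run both curves together in matched matrix. Read pilot fish against their own strain's variant, and calculate your sample size from those values.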